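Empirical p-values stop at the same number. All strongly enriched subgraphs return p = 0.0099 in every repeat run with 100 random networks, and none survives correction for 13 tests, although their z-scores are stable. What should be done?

Run more random networks; 10,000 is a sensible number. The empirical p-value is (b + 1)/(N + 1), where b is the number of random networks with a count at least as high as the real one. With N = 100, the smallest possible value is 1/101, or 0.0099, and every subgraph that beats all the random networks gets it. The z-scores are stable because they use the null mean and standard deviation, which have no such floor.

Bonferroni correction for 13 tests at 0.05 requires p below 0.00385, so nothing could have passed. You need at least 260 networks to get under that threshold, and at that size a single exceedance would lose significance. With 10,000, the floor is about 0.0001, or 0.0013 after correction. Fix the number beforehand and keep the null model unchanged. If you split the work across jobs, use different seeds and pool the raw counts. If you are testing depletion too, double the smaller tail probability.

The strongest subgraphs will probably sit at the new floor as well, which is fine. Report that none of the 10,000 networks reached the observed count, and give the observed count, null mean, fold enrichment and z-score to distinguish them. Holm correction gives the same error control as Bonferroni and is at least as powerful.

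If computing time is limiting, 1,000 to 2,000 networks will settle the clear cases. Another option is a maximum-statistic correction, which compares each observed z-score with the distribution of the largest z-score across the 13 subgraphs in each random network, and so accounts for their correlation. Benjamini-Hochberg suits an exploratory screen and would already pass if at least three subgraphs sit at 0.0099, but switching after seeing the results is harder to defend than rerunning. Avoid converting z-scores to normal p-values, because subgraph counts are often skewed, especially for rare patterns.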